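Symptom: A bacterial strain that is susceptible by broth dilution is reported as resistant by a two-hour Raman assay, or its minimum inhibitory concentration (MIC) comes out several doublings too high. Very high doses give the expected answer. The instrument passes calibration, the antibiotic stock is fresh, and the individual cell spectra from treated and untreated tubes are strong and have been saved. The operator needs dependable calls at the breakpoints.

Likely cause: The software may be averaging cells or using a linear classifier. Around the MIC, one group of cells can gain nucleic-acid signal and lose protein signal while another does the opposite and a third remains unchanged. The two responses offset each other in the mean, and a linear boundary can isolate only one of them. Averaging more cells will not help.

Check: Take background-corrected, normalised spectra over 650–1750 cm⁻¹ and subtract the mean control for the matching strain and day from every cell, including controls. Plot histograms of the leading principal component scores. Look for treated cells on both sides of zero, with extra variance at 783, 1240, 1483 and 1574 cm⁻¹ (nucleic acids) and 1125 and 1443 cm⁻¹ (protein). Do not discard these cells as outliers.

Fix: Give each cell its own nonlinear classification, then tally them.

1. For each drug, mark untreated susceptible cells "no effect" and those at inhibitory doses "effect", including any that look normal. Withhold resistant strains and lower doses for testing.
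2. Fit a support vector machine to the complete difference spectra, using K(d,d′) = exp(−γ‖d−d′‖²). Select γ and the cost using only training folds.
3. Classify new treated cells and take the majority. Begin with five to eleven cells and as many controls, and subsample both to see whether you need more.
4. Report susceptible when "effect" carries the susceptible breakpoint, and resistant when "no effect" carries the resistant breakpoint. Read the MIC where the vote turns in a doubling series. Erratic votes just below it are normal.

Verify: Leave out entire days, and strains if possible. Resistant strains should return "no effect" below their MICs. Support for this fix comes from only a few cultured E. coli strains, so score your old pipeline on identical folds. If shifts run only one way, averaging may be adequate and the fault may lie elsewhere.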